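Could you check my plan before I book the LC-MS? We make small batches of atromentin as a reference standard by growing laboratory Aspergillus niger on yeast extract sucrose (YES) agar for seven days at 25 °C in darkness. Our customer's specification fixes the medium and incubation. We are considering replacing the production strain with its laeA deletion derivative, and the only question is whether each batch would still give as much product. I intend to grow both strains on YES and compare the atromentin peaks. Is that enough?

Most people would start with mutant and parent side by side on the production medium, and here that is the right experiment.

A comparison on YES alone causes trouble when it is used to declare a compound independent of LaeA. In the N402 lineage of A. niger, mutants lacking LaeA make little or no atromentin on Czapek yeast autolysate (CYA) agar but still make it on YES, for reasons that are unknown. Your specification fixes the growth conditions, however, and you only need to know the output under them. A loss on another medium would not change your choice of strain.

1. Decide beforehand how much of a drop in yield you could accept.
2. Inoculate at least three YES plates per strain in the same way, using one batch of agar so that the strains are treated alike.
3. Grow them together for seven days at 25 °C in darkness, exactly as in production.
4. Take three plugs of about 0.6 cm² from matching positions on each plate. Pool the plugs within each plate, and treat the plate as the replicate.
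5. Extract with ethyl acetate, dichloromethane and methanol, dry the extracts, and redissolve each in the same volume of methanol.
6. Run the samples by LC-MS alongside your standard, checking that the peaks lie within the linear range.
7. Divide the mean mutant peak area by the mean parent peak area, and examine the spread between plates.

Give the last step the most attention. A mutant that still makes atromentin on YES does not necessarily make the parental amount, so simply finding the peak will not answer your question.

Go ahead with YES alone and report the result as yield under your production conditions. Switch strains if the ratio, allowing for its uncertainty, meets the limit you set.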